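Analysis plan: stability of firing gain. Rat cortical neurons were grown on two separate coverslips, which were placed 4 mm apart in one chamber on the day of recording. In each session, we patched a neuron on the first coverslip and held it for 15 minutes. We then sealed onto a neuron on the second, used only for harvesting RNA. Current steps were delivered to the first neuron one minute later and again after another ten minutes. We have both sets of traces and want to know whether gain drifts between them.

Approaching and sealing onto a cultured neuron mechanically starts a calcium wave that can leave connected neighbors more excitable for minutes, with no change in input resistance. Within one network, measurements should therefore begin at least 5 minutes, and preferably 10, after the latest seal.

Here, the second seal was made on a separate coverslip. The wave travels from cell to cell, apparently through gap junctions, and does not reach physically disconnected networks. The measured neuron had also had 15 minutes to recover from its own seal. Both sets of steps will therefore be analyzed as collected.

For each set, we will count spikes per step and fit firing rate against injected current over the rising, approximately linear range, using the same currents at both times. The slope is the gain. We will subtract each neuron's first gain from its second and report the mean difference with a 95% confidence interval. The usual access resistance criteria will apply, and no sweep will be excluded for closely following the other seal.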